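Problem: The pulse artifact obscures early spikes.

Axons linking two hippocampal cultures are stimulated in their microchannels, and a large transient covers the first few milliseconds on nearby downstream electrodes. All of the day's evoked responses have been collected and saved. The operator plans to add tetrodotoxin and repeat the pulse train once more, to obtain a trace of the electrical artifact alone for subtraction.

Use tetrodotoxin as planned, at 1 µM in both chambers. It is a poor choice when channel axons must still carry a test volley, because even upstream application can disable them, and upstream CPP plus CNQX is then preferable. Your responses are already saved, and this final recording is meant to contain no spikes at all. Wait until spontaneous and evoked spikes have disappeared, including within the channels. Repeat the train with unchanged settings and fluid levels, average the traces for each electrode, and subtract that template from the earlier recordings.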